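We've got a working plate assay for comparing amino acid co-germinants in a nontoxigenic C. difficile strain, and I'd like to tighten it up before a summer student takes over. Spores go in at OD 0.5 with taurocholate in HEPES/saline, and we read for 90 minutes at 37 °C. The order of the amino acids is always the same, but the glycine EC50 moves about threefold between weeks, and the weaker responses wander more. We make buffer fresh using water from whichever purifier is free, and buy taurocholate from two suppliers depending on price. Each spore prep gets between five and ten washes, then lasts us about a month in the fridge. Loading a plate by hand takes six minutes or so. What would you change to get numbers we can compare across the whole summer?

I'd first control stray calcium and the taurocholate source. Calcium acts synergistically with amino acid co-germinants, so small amounts from water, bile salt or the spores themselves can shift an EC50, especially for weak responses. Taurocholate lots can also contain inhibitory bile acids. Buy one lot of at least 97% purity for the summer, use one 18.2 MΩ purifier, and make a large batch of filtered buffer with its pH set at 37 °C. Freeze taurocholate and amino acid stocks in aliquots, checking their pH too.

The spores are the next suspect, since washing changes carryover and responsiveness can drift with age. Fix the protocol at ten washes, standardize harvest time and any heat treatment, and require at least 95% phase-bright spores. Ideally, pool enough for the summer and store single-use aliquots, frozen if a trial shows that thawing leaves the response unchanged. Otherwise, use a fixed age window. Wash once more just before each assay to remove leaked calcium dipicolinate.

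Six minutes of loading also matters, because the fastest wells are well underway before the first read. Prewarm the plate, start reactions with a multichannel pipette in under a minute, and rotate the layout. Calculate EC50s from maximum rates using the same slope window each time.

Before the handover, run glycine curves on one plate comparing both taurocholates and both waters, with old and fresh spores if available. Repeat with about 0.1 mM added CaCl2. If the curves converge without simply saturating, background calcium is the likely culprit, and you can adopt a fixed addition, bearing in mind that your EC50s then apply to that calcium level. Aim to keep calcium constant rather than remove it. Germination appears to need a trace even with glycine present, so a few micromolar EGTA can suppress it, and Chelex-treating the reagents might too.

Finally, have the student include a full glycine curve and taurocholate-only wells on every plate. Report potency relative to that glycine curve, and repeat plates whose glycine EC50 falls more than twofold from your baseline. Confirm the main comparisons with independent spore preps.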